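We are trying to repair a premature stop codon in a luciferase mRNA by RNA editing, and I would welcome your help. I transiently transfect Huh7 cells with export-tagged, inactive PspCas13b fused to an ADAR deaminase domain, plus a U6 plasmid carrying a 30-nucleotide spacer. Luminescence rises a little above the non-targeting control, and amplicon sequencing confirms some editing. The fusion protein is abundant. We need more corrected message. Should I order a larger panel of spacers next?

Screening more spacers in the same vector is the usual move, but every candidate would share one handicap. U6 guides stay mostly in the nucleus, while your editor is in the cytoplasm. Its export tag does not overcome this, even though Cas13b is routinely paired with U6. Change the guide cassette first, so that the guide is capped and exported, and keep your protein and spacer.

1. Begin with about 400 bp of the human U1 snRNA promoter.
2. Put adenosine at the first transcribed position. Guanosine works less well, and pyrimidines make the start site variable.
3. Insert your 30-nucleotide spacer followed by the direct repeat, in place of the whole snRNA body. Retain neither stem-loop 4 nor the Sm site, since the latter brings RNA back into the nucleus. Avoid lengthening the spacer to 50 nucleotides, which tends to reduce activity.
4. Follow the guide with the native U1 downstream region of about ten nucleotides.
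5. End with the U1 3′ box, which directs end processing. Do not use a polymerase III terminator or polyadenylation signal. A few extra nucleotides on the guide's 3′ end are expected and appear harmless.
6. Transfect the U1 and U6 versions side by side in triplicate, giving each its own non-targeting control. Measure normalised luminescence and the fraction of edited reads.
7. To check location, perform RNA FISH for the guide with the editor co-expressed. Unbound U1 guides seem to be unstable, so faint staining without protein does not show that the cassette failed.

For planning, hope for something like threefold more reporter editing, but let step 6 set your actual figure. The evidence is limited to transient transfection of human lines, mainly with reporters, and guide export has been visualised only with CasRx. Viral delivery and animal use remain untested. If editing is still too low, screen new spacers in the U1 backbone.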